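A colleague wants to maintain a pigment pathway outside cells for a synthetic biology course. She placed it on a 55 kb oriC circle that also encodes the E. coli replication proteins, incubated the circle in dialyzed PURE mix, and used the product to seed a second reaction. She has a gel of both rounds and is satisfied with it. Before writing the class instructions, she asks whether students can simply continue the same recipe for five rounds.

Her gel cannot settle this, because shortened circles may become visible only after the second round. They borrow proteins made by intact circles and replicate faster, so the class could end up propagating DNA that lacks the pathway.

She need not resort to emulsions yet. The short circles probably arise when large ones break and rejoin during incubation, and limiting that supply can be enough for a brief series.

I recommend restarting from clean stock with 8% (w/v) dextran 200,000 on both sides of the dialysis membrane in every round. Her current product is a poor starting point, since dextran is not known to clear deletions already present. She should begin at 50 pM, incubate for nine hours at 37°C, and let intermediates finish before running each gel. Full-length supercoiled output divided by input gives the dilution factor for the next transfer.

Support for this approach is narrow, and her cargo could matter. She should rehearse all five rounds with and without dextran, look for steady amplification without growing lower bands, and sequence the endpoint.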